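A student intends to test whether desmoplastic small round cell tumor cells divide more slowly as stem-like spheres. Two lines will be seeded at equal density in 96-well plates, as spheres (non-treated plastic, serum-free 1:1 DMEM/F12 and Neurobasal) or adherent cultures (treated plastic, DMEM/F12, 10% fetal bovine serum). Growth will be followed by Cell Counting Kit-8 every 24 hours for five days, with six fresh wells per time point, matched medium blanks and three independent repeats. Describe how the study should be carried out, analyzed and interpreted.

Cell Counting Kit-8 measures the reduction of WST-8 by cellular metabolism, so serum withdrawal and poor dye access could lower the signal per sphere cell. A constant difference, however, shifts the logarithmic growth curve without changing its slope. To make a true two-day doubling time look like four days, signal per cell would have to halve progressively between days one and five. That is possible in large, dense spheres, but less likely in small, young ones, and cell counts can check it.

The media and plastic also do more than support the cultures. Reducing components and phenol red contribute background, which the matched blanks remove, while fresh wells avoid cumulative reagent toxicity. Non-treated plastic prevents attachment, so aspiration would selectively remove spheres. Reagent should therefore be added directly to the wells.

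Loss of attachment and serum can also kill cells. Early death mainly lowers the starting point, but continuing death would flatten the curve even if the survivors divided normally.

The study can proceed as designed. Seed sparsely enough to avoid confluence, fill the outer wells with buffer, add one-tenth volume of reagent, and read at 450 nm after a fixed incubation, such as two hours, within the linear range. Subtract matched blanks, normalize each condition to its own day-one value, and fit log signal against time over the exponential phase. Compare slopes for each line using the three independent repeats, with doubling time equal to ln 2 divided by the natural-log slope. Count live and dead cells from dissociated parallel wells on days one and five. A shallower sphere slope supported by counts shows slower net growth, and indicates slower division if death is low or EdU incorporation is reduced. The difference belongs to the whole sphere culture condition and does not by itself implicate stemness.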